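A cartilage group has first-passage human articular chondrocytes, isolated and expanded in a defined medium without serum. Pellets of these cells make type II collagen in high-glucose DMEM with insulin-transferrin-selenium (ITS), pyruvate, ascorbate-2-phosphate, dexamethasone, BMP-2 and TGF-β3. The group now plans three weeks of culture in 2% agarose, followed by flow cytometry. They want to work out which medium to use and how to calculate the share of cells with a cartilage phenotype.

Start from how a cell comes to be counted. If a gel holds N cells, a fraction s survives culture, and a fraction r of those is recovered alive, then N × s × r live cells are available. If a fraction p of these makes cartilage-specific procollagen IIB, the positive count is N × s × r × p. Dividing gives p = live IIB-positive cells / all live cells.

Survival cancels out of this ratio, so it needs separate thought when choosing the medium. It can collapse when marrow mesenchymal stem cells expanded without serum go into agarose with plain ITS pellet medium. Those cells call for 5% defined expansion medium throughout induction.

These cells, however, are chondrocytes, which survive in agarose without that addition. It follows that the group can use its pellet medium unchanged.

Culture for 21 days as planned, and estimate s by routine live/dead staining of an intact gel. Digest the other gels with agarase, apply a fixable viability dye, then fix, permeabilize and stain for IIB. Report p from the live gate.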